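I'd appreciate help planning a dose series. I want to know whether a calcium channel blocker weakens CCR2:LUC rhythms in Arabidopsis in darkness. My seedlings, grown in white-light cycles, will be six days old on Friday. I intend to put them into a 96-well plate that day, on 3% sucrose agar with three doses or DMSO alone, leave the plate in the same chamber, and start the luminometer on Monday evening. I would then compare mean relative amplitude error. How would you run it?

Start the luminometer on Friday. Extra light/dark cycles in the wells progressively weaken these rhythms, and your weekend adds three. By Monday you should expect controls that peak about three hours late, with around a quarter failing to fit. You would be looking for drug-induced weakening against an already weakened baseline.

Keep the seedlings on their growth plates until Friday, in 12 h light/12 h dark at 22°C and 100 μmol m^-2 s^-1. Use one sowing and one transfer session for every dose and the DMSO control, so that age and time in the wells match.

For the analysis, fit by FFT-NLLS and enter a relative amplitude error of 1 for each seedling that cannot be fitted. Otherwise, a dose that abolishes rhythms in some seedlings will be judged only on those that kept them. Tabulate that mean, the fitted-only mean and the percentage of failures for each dose.

Move your booking, load the plate in the second half of Friday's light period, and record from Friday's dusk in darkness at 21°C.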